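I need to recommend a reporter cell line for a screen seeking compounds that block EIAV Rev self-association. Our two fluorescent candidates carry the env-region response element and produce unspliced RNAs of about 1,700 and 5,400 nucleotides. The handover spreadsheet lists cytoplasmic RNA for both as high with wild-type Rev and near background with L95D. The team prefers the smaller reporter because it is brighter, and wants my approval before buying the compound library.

The screen can only work if its reporter responds to lost multimerization, and the spreadsheet doesn't establish that. L95D also disrupts nuclear localization, which silences tolerant and dependent transcripts alike. Shorter RNAs tend to be more tolerant, so our brighter line could stay bright in the presence of exactly the compounds we want. I need to requalify both lines.

First, I'll locate the residues by alignment and make E109K, plus full-length L95D with an SV40 nuclear localization signal (NLS) fused ahead of its stop codon. E109K reaches the nucleus normally but keeps some self-association. L95D-NLS has the more severe defect, although its localization recovers only partly. Wild-type Rev with the same NLS will control for the addition.

Second, I'll verify localization by immunofluorescence in the screening cells, and test self-association by pulling down one tagged copy and blotting for another.

Third, I'll confirm that the listed lengths include all retained introns, and add established short and long Rev-dependent controls. A usable mutant should work on the short one and struggle on the long one. If it fails both, I'll troubleshoot before judging either candidate.

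Fourth, I'll measure nuclear, cytoplasmic and total RNA over a range of Rev doses, with wild-type and no-Rev references for each transcript. Ratios alone could conceal part of the defect because poorly exported RNA can also become less abundant.

Finally, I'll choose a line whose deficit clearly exceeds the short control's at our screening dose of Rev, and check that fluorescence follows the RNA. I expect the longer candidate to qualify, but length is no guarantee. The evidence rests on two mutants and does not separate length from the number of inhibitory RNA elements.

The library order should wait for this result. If anyone later trims the chosen reporter to brighten it, we must qualify it again.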